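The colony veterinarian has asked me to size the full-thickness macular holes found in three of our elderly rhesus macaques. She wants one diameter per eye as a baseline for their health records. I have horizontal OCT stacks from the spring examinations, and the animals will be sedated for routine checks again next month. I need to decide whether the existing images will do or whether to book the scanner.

I should book it. The diameter I want is the hole's waist along whichever direction it is widest. In people, holes are often oval and their long axis is usually tilted away from horizontal. I don't know how oval these are, but the geometry holds in any species: a horizontal cut through a tilted oval comes up short, however carefully I place the calipers.

I will center about 24 radial sections on each hole by hand and discard decentered sets. With the display at 1:1 µm, I will find the widest meridian and measure its narrowest gap, parallel to the pigment epithelium and clear of any operculum. Dividing the perpendicular gap by that value will tell me the shape. A ratio near one means direction hardly mattered.

Standard rasters in humans read roughly 50 µm low, but that figure has limited support even there, so I won't borrow it or the human size cutoffs. I will check the lateral scale for macaque eyes, take both scan patterns at the same sitting, and record each difference.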